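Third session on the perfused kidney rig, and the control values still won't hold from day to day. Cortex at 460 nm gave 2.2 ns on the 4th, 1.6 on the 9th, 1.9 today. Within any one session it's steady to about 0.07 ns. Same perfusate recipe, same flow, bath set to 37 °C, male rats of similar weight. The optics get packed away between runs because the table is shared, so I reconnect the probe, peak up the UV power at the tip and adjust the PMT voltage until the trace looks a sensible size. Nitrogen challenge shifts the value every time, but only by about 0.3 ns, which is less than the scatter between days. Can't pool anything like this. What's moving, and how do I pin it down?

My best bet is the PMT voltage. Changing it shifts the tube's transit time and response shape, which biases lifetimes if you use a stored instrument response or fixed time zero. Tight readings within sessions fit an error introduced at setup.

To check, spend an hour without a kidney, measuring POPOP in ethanol (about 1.3 ns). Test these in order and see which moves the lifetime:

- Step through the voltages you've used, keeping the trace height constant with neutral density filters. If the value moves, choose one voltage permanently and record the instrument response there.
- Reconnect and realign five times, with the dye about as bright as cortex. Coupling changes the fiber's own fluorescence, which can mix into the decay. Clean the connector and subtract a fresh blank after every connection. If your probe is a germanium-core double-clad fiber, launch into the inner cladding. Its glow should then be mainly an early burst from the launch end, so start your analysis window in the valley before the tissue pulse, checking that the blank is flat from there on.
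- Attenuate the emission tenfold at fixed voltage. A shorter lifetime suggests saturation, so work with less light. Set the same measured tip power each day instead of maximizing it, which also limits bleaching.

For each run, warm up for 30 minutes, then record the instrument response, a perfusate blank and the standard. Require the standard to agree within about 0.05 ns before starting surgery, and repeat it at the end. Keeping the optics on a breadboard that lifts away with the probe attached will save much of this trouble.

If the standard holds but kidneys still differ, measure temperature at the cortex and oxygen at the cannula, and standardize ischemia and equilibration times. The same bath setting and flow don't guarantee the same NADH state.

Your existing data may still be useful. Express each nitrogen response as a change from that kidney's own baseline, which largely cancels an offset, though not a scaling error. If you logged the voltages, record a response at each and refit with the time shift free. If the three baselines converge, you have both your cause and data you can pool.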